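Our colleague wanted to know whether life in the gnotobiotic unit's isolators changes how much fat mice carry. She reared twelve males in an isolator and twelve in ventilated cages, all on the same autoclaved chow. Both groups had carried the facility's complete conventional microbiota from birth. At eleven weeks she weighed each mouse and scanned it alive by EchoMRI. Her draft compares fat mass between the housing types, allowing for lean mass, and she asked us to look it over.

Keep the scanned fat mass as the outcome and go ahead with the comparison.

Work from a gnotobiotic unit deserves a second look when some of the animals are germ-free or have only a minimal microbiota. Those mice develop a large caecum, and EchoMRI can count an unpredictable share of its contents as fat. A leaner group may then read the same as its controls, so fat depots dissected and weighed blind have to become the primary measure.

Her mice, however, have all had a complete microbiota since birth. The caecum enlarges when gut microbes are missing, and living in an isolator does not itself have that effect. She is comparing intact animals with ordinary caeca, so gut contents give her no reason to distrust the scanner or to add a dissection.

She should confirm that the routine calibration was done, fit fat mass = intercept + housing effect + slope × lean mass, and allow for shared cages as usual. The difference can then be reported in grams with its confidence interval.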